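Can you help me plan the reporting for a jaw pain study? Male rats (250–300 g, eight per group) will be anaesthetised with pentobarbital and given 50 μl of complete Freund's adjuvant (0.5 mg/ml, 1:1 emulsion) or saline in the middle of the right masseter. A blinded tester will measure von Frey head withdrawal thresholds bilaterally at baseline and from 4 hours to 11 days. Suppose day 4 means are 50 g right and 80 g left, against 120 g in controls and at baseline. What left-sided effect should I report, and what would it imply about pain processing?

I see a left-sided fall of 40 g, or 33%, beside a right-sided fall of 70 g, or 58%. Controls remain at 120 g, so handling and repeated testing don't explain it.

Could adjuvant have inflamed the left masseter? The injection contains roughly 12 to 25 μg of mycobacteria, depending on whether the concentration precedes emulsification. Its 50 μl makes a depot about 5 mm across, while the opposite muscle lies roughly 15 to 20 mm away, beyond the mandible and oral structures. The emulsion mostly stays put or drains to nearby nodes, and systemic adjuvant disease generally takes hundreds of micrograms and around 10 to 14 days. Neither route plausibly produces over half the injected side's effect by day 4.

I also wonder about pentobarbital. Residual sedation could raise the 4-hour thresholds, but with a half-life of roughly a few hours it will be gone by 96 hours, and controls receive it too.

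I would therefore report contralateral, or mirror-image, mechanical allodynia: a left threshold of 80 g, 33% below both baseline and saline controls, and milder than on the injected side. This implies that sensitivity has spread beyond the injury, most likely through central sensitisation in trigeminal pathways or altered descending modulation, although behaviour alone cannot identify the circuit. I would compare each side with its saline counterpart, because using the left as an unaffected control would shrink the right-sided effect from 70 g to 30 g.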